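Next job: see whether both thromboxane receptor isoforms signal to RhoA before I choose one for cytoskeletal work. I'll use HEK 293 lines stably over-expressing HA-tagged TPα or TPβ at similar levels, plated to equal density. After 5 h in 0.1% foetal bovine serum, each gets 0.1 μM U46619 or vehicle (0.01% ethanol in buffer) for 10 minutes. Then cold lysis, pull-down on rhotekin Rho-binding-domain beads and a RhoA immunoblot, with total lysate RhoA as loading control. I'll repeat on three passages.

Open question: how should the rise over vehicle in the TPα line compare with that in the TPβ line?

TPα and TPβ share their first 328 residues, including the ligand-binding pocket and the intracellular loops that largely determine G-protein coupling. They differ only in their C-terminal tails. Both couple to Gq and G12/13, which provide routes to Rho guanine nucleotide exchange factors, and 0.1 μM U46619 should substantially activate either. With similar expression, there is little reason to expect only one to load RhoA with GTP.

One concern is that U46619 could act through the host cells' own receptors, making the lines look alike regardless of the introduced isoform. Vehicle alone would not reveal this. However, the host response would have to account for most of the signal, and endogenous TP in HEK 293 cells is sparse compared with stable over-expression. U46619 is also reasonably selective at this concentration. A small background is plausible, but a dominant one is unlikely. Parental cells would measure it directly, whereas a TP antagonist would block native and introduced receptors alike.

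The different tails also affect desensitisation and trafficking, with TPβ more prone to agonist-induced internalisation. To change the answer, this would have to shut down much of its signalling within ten minutes. Internalisation generally develops over a longer period, and over-expression provides spare receptors, so any effect here should be modest. It could matter more during prolonged cytoskeletal experiments.

Both lines should show a clear rise in GTP-bound RhoA over vehicle, of broadly similar size, with roughly two- to several-fold being a reasonable estimate. The comparison should use pulled-down RhoA normalised to total RhoA, relative to each line's own vehicle. A small difference in fold rise could simply reflect basal activity in the two stable lines. The likely result is that either isoform is suitable, leaving the choice to the biology being modelled.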